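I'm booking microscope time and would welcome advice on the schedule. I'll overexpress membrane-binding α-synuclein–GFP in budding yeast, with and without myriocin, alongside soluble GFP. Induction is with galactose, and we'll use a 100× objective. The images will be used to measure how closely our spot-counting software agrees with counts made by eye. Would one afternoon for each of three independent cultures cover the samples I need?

That depends on whether your strain list is complete. You're comparing a protein that loads the membrane with one that doesn't, which can make a general consequence of loading look particular to that protein. When sphingolipid synthesis is blocked, even inert GFP forms puncta if it has a plasma membrane anchor. A claim about α-synuclein specificity would need that extra strain.

Your puncta may well arise that way, but you're asking whether software and people count the same spots in the same image. Their biological cause can't change that answer.

Keep your strains and book the three afternoons. Induce about six hours before each session, staggering the cultures to match imaging order. Hold the exposure settings constant, include both punctate and diffuse cells, and have people count without seeing the software's output.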